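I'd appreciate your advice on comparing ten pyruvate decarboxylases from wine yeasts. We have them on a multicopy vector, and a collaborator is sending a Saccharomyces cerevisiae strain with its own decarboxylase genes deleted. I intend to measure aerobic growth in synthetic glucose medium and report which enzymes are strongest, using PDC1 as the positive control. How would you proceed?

Test the incoming strain before comparing your ten. In your glucose medium, grow replicates with empty vector, PDC1 and a known weak but active decarboxylase alongside the wild-type parent. An inherited host can slow all rescues to one rate despite roughly 30-fold activity differences, so matching PDC1 means little by itself.

Proceed if PDC1 restores most of wild-type growth, around 70%, and distinctly exceeds the weak enzyme. If it falls well short, rank by extract activity, or make the deletions anew in a healthy parent and test again.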